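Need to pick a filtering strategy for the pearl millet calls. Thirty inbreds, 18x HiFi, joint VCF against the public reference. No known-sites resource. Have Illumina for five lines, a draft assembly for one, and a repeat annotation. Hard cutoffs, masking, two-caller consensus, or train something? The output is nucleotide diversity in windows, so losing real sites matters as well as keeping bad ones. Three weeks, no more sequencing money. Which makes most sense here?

I'd use a callability mask plus light hard cutoffs, tuned against your Illumina lines. You have too little truth data to train on, and two-caller consensus tends to lose real variants in divergent regions, biasing diversity downward.

The denominator matters most. In week one, regenerate an all-sites VCF from your gVCFs, or from the BAMs with bcftools, so missing sequence isn't counted as invariant. Mask regions with poor mapping quality, depth above about twice the median, or heterozygous calls shared across many inbreds, which usually mark collapsed paralogs. Also mask short, dense heterozygous patches per line: reads from sequence the reference lacks can land on related repeats even at mapping quality 60, inflating diversity. Don't exclude all annotated repeats, as that removes most of the millet genome, much of which HiFi maps well.

Start by setting genotypes below 6 reads to missing and keeping sites called in at least 24 of 30 lines, treating variant and invariant sites alike. Use SNPs only, with QUAL around 20 applied only to variant records. Skip minor allele frequency and Hardy-Weinberg filters, since rare alleles count and inbreds aren't in equilibrium.

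In week two, compare loose, medium and strict settings against the five Illumina lines, counting both lost and unsupported SNPs only where short reads map confidently. Use one-to-one assembly alignments to check the more repetitive sequence, remembering that it isn't independent if built from the same reads. Stray reads can land in those regions too, so if unsupported SNPs cluster there, map their reads to the draft and tighten the mask if they belong elsewhere. Choose the loosest setting beyond which tightening barely improves agreement.

In week three, run pixy in 100 kb windows, report callable bases for each and flag those under about 30% callable. Repeat with the strict filters and with repeats fully masked. If the peaks and troughs hold, you're done. Where they move, check depth and alignments, and fall back on the nonrepetitive estimate.

If an all-sites VCF is impractical, build per-sample callable masks with mosdepth and derive the denominators from those. Either way, plot diversity against callable fraction before interpreting troughs, because poor mapping of divergent haplotypes can mimic a sweep.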